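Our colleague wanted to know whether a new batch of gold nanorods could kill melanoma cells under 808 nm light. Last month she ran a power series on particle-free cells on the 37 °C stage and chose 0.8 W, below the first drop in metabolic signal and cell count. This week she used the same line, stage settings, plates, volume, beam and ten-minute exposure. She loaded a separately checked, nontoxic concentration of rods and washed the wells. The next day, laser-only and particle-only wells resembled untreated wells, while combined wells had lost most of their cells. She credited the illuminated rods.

Her reading is sound, and she can keep using 0.8 W.

A power carried over from earlier work becomes a problem when it was chosen at room temperature and is then used at 37 °C. The warmer start removes most of the margin before heat damage, and the power that particle-free cells tolerate can fall roughly three- to fivefold, even if the medium barely warms. That situation calls for a new series beginning near a tenth of the old setting.

Her series, however, was already run at 37 °C, with the same cells, geometry and exposure as the assay. The limit she found therefore applies directly. A new batch of rods cannot alter what cells without rods tolerate, and this week's healthy laser-only wells agree with her earlier choice. Repeating the titration would add nothing useful.

She should finish in the usual way. She should subtract the blank, divide each group's signal by that of untreated wells held equally long on the stage, and report all four groups across independent repeats, with cell counts and death staining alongside.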